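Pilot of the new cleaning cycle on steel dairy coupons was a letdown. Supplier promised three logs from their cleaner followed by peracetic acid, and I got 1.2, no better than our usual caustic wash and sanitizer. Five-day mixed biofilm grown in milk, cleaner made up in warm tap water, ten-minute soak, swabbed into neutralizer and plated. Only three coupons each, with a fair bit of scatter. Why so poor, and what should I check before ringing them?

Most likely the soak didn't reproduce the conditions behind the claim. Dairy cleaning relies on heat and turbulent flow, and a cooling, static bath can leave milk fat and protein that shield cells and consume peracetic acid. Your usual caustic doing no better fits that. Three scattered coupons can't rank the two cycles, but scatter alone is unlikely to explain a 1.8 log shortfall.

I would check these, in order:

- Compare dose, time and temperature with the product sheet. Alkaline cleaners typically run at 60 to 75 °C and enzymatic ones nearer 45 to 55 °C. Hold the temperature in a water bath and stir.
- Test the peracetic acid with strips or titration against the label dose, often 100 to 200 ppm. Dilute it fresh and rinse off the cleaner first, because alkaline carryover weakens it.
- Measure your tap water hardness, since hard water can impair the cleaner.
- Check recovery. Swabbing thick control biofilm can miss many cells and understate the reduction. Vortex whole coupons in neutralizer, sonicate for five minutes and vortex again.
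- Look for spores, which tolerate both cycles. Heat some recovered suspension at 80 °C for ten minutes. If the count barely falls, the survivors are mostly spores.

The quickest way to settle it is one repeat comparing your original soak with the supplier's exact conditions in softened water. Use five or six coupons per group, and include untreated, cleaner-only and usual-cycle groups. Stain a spare cleaned coupon or use a protein swab. Remaining film points to the cleaning step, while clean steel with high final counts points to the sanitizer or spores.

When you ring, ask whether the three logs came from suspended cells, dried cells or mature biofilm, and with what soil and flow. If it still falls short under their conditions, the claim probably doesn't extend to five-day milk biofilm, and I would ask for a demonstration on your coupons before buying.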